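An electrophysiologist would naturally assume that equal doses of RNA for two channel subunits give each an equal say. Yet frog oocytes given human β2 and mouse β3a produce potassium currents resembling β2 alone, although β3a works well by itself. Nobody knows why β2 prevails.

A microscopist might likewise expect a tagged splicing factor that can bind damaged DNA to collect there. At low expression it may hardly do so, probably because it is tied up in splicing. Both cases suggest that an ability demonstrated under generous conditions can vanish when something else wants the same supply.

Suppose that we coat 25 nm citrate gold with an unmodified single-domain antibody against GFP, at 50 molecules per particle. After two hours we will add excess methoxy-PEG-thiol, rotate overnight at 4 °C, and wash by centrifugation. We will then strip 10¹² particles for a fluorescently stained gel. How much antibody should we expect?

Protein and polymer both want the gold, so loading measured without polymer is a poor forecast. The antibody stands where β3a or damage recruitment stood, and quoting 50 per particle could greatly overstate it. The resemblance is one of pattern. Supplying more RNA or splicing factor helps in those cases, but extra antibody can aggregate gold, and the remedy here is a firmer attachment.

Be prepared for a blank lane, probably because thiol displaces adsorbed protein even from an unsaturated surface. Experience elsewhere is mixed, so test both routes.

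1. React a portion of antibody with a 20-fold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at pH 8.6, overnight at 4 °C.
2. Coat, backfill and wash the linked and unmodified portions identically.
3. Strip with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold.
4. Run the supernatants beside unmodified and PEGylated standards.
5. Expect roughly 25 linked antibodies per particle, and report any blank as below your faintest standard.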